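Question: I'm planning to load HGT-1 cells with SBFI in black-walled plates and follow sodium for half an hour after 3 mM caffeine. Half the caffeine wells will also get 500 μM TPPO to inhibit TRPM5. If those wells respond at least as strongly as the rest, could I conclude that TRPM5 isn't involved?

Best answer: Your inference rests on one dose of one inhibitor doing only one thing. When it reaches a related process too, you see both effects under one label. In sea urchin embryos, Smad6 inhibits the developmental signal BMP, but slightly more also suppresses responses to another signal, Nodal, probably through related machinery.

Your second process may be other ion channels, and it would make you dismiss TRPM5 wrongly. In HGT-1, that TPPO dose alone lifts the signal about as much as caffeine, and the pair roughly doubles it, although silencing TRPM5 removes most of caffeine's response.

Nicotine shifts the baseline too, and the TRPM4 blocker 9-phenanthrol overlaps SBFI's spectrum, so rely on knockdown. Silence each channel separately, confirm by qPCR, and compare caffeine-over-vehicle responses with mock and non-targeting controls in at least four independent experiments.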